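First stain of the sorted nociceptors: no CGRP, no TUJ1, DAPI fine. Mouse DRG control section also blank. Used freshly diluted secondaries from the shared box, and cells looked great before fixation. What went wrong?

The blank DRG control points to staining or imaging, so your neurons may well be fine. With both markers missing, I'd suspect the secondaries first.

- They may be mismatched or dead, since fresh dilution won't rescue a bad stock. Check their target species and isotypes against your primaries, then borrow proven aliquots.
- The imaging settings may be wrong, as DAPI only validates its own channel. Look at a known bright slide with the same fluorophores.
- A shared step may have failed, such as omitted primaries or permeabilization. Remake the buffers and primary mix.

Check the labels and microscope first, then image a drop of each diluted secondary. A dark drop implicates the stock or channel, though a bright one doesn't prove binding. Next, stain spare DRG sections with your primaries and either the old or borrowed secondaries. If both fail, try a proven TUJ1 aliquot.

Block for an hour in 5% donkey serum with 0.2% Triton, apply primaries overnight at 4°C, and use donkey secondaries at 1:500 for an hour. Avoid goat serum and goat-raised secondaries if your CGRP primary is goat.

Keep your cells in PBS at 4°C, because you can usually restain them once the control works. TUJ1 should be bright, but CGRP can be weak in young stem cell-derived nociceptors.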